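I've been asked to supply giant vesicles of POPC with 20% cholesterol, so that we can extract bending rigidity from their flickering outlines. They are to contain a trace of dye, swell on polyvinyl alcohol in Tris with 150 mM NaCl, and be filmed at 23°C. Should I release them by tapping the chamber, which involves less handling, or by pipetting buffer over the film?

Choosing a way to detach something means assuming how it sits on its support, and that can depend on the liquid it grew in. A knock is enough for things that are already separate. Things packed against each other may simply come away together.

For DOPC, salt makes this difference, though the mechanism is unsettled. Low salt gives closed spheres, whereas 150 mM NaCl gives crowded, anchored hemispheres that tap off in clusters. I can only suspect the same of my mixture. If it holds, contacts would restrain the flickering, and I might report too stiff a membrane or have to discard most of the movies.

I favour pipetting, then, along with a sparse film. Sonication is out, since even seconds of it leave DOPC vesicles smaller and defective. I'll coat two chambers at about 1.3 µg of lipid per cm², vacuum dry for two hours, and swell each in 1 ml for an hour. One gets 200 µl pipetted gently just above the surface, with no knocks, and the other gets tapped for comparison. After transfer, I'll count single, clustered and defective vesicles, and adopt pipetting if it gives more clean singles.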